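A biochemist naturally assumes that a mutation which abolishes binding makes an inert control. Yet tether that mutated motif to its target protein, and it can block the protein completely, probably because it is held so close. Being inactive in one context is no promise of being inactive in another.

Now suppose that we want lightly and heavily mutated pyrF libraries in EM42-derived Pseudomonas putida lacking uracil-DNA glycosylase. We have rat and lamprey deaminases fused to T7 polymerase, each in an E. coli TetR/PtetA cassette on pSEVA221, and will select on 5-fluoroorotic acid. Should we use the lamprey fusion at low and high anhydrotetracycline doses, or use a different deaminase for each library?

Titration carries an off state into new surroundings, where surviving activity can lift the bottom of the range to the top. Our repressed promoter is the supposedly inert motif, and our light library could come out heavily mutated.

Indeed, this cassette can be essentially always on in this strain, although here the mechanism is unknown. Other labs find other Tet versions inducible to varying degrees, so test yours with GFP, at zero and 0.5 µM inducer over two hours, against empty vector. Unless the induced and uninduced cytometry peaks separate, choose by deaminase. In this background, expect roughly one mutation per selected clone from rat, and a few dozen from lamprey.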